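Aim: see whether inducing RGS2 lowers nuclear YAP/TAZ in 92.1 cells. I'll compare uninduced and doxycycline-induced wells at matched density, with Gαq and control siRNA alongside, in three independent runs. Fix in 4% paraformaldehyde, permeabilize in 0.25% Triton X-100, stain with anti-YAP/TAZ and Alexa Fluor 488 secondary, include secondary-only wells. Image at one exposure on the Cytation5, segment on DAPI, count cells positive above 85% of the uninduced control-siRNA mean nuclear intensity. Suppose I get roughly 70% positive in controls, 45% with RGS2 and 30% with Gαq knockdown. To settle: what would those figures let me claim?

The signal begins as YAP and TAZ shuttling between nucleus and cytoplasm. Paraformaldehyde fixes them in place, so little should escape when Triton opens the membranes, and any loss should be similar across wells. The antibody merges both proteins into one signal, and the DAPI mask then leaves the cytoplasmic portion behind. A dimmer nucleus could therefore reflect either export or degradation. Both follow Hippo pathway activation and both lower nuclear YAP/TAZ, so this limits the mechanism claimed without undermining the aim.

Next, each nuclear intensity becomes a yes or no. Because the cutoff lies near the middle of the control distribution, modest shifts move many cells across it. Assuming a roughly normal distribution, 70% positive implies a standard deviation near 30% of the mean. Falls to 45% and 30% would then correspond to mean intensity reductions of roughly 20% and 25 to 30%. Cells near the cutoff will sometimes be misclassified, but random errors tend to blur differences. Creating this result would require a systematic staining or imaging bias of about a fifth, recurring in three runs despite matched density, common exposure and a common threshold. That is unlikely, and the underlying intensity distributions would show the shift without any cutoff.

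Finally, induced wells also contain doxycycline. Ordinary induction doses are unlikely to lower nuclear YAP/TAZ this much, although treating parental cells would confirm that.

The figures would support the claim that inducing RGS2 lowers nuclear YAP/TAZ staining in 92.1 cells, in the same direction as Gαq knockdown and apparently less strongly. They should be reported as falls of about 25 and 40 percentage points in cells above the stated threshold. They are consistent with RGS2 dampening Gαq signalling, but do not prove that route. Claiming relocation would need nuclear-to-cytoplasmic ratios, and claiming reduced activity would need target transcripts such as CTGF and CYR61.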